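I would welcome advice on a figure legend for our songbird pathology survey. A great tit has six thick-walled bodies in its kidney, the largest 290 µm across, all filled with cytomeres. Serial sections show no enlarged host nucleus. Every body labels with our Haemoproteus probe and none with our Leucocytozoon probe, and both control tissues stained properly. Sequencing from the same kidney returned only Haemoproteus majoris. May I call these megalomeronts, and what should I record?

A large walled body full of cytomeres is not always a single parasite, since ordinary Leucocytozoon meronts can collect in a vessel whose wall then passes for a capsule. The question arises when a Leucocytozoon structure lacks the enlarged host nucleus expected of that genus's megalomeronts. It is addressed with smooth muscle actin staining and a search for lining cells, luminal red cells and vascular branches.

Your probes, however, place all six bodies in Haemoproteus, and the sequencing agrees. Megalomeronts of this genus normally have no enlarged host nucleus, so nothing is missing from yours, and there is no sign of Leucocytozoon to explain. You can use the usual name without further staining.

Follow each body through your existing sections, count it once and record its greatest diameter. Describe the wall thickness, the arrangement of the cytomeres and any reaction in the surrounding kidney. Then photograph matching H&E and probe fields with scale bars, and title the figure "Megalomeronts of Haemoproteus majoris in the kidney of a great tit."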